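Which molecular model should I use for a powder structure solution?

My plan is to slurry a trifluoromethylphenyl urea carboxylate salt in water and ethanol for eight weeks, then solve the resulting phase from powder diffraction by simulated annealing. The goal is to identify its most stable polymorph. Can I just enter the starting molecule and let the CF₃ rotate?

Confirm the formula first. One salt of this class crystallises from aqueous ethanol over weeks with its CF₃ transformed into COOH. Your slurry might do so too, and annealing could then pass off a new compound as a polymorph.

Examine washed crystals, supernatant and starting powder by accurate-mass negative electrospray for a new peak 23.998 Da below the parent. Check the liquid's purity before any reuse. If the crystals show that peak, try a planar carboxyl group and rebalance the charges. If they show only parent, enter your rotating CF₃.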